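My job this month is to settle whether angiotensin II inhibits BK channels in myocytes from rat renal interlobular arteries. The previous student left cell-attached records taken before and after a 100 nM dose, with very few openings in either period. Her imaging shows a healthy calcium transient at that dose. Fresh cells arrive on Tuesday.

Repeating her protocol could miss a real effect. The transient favors BK opening just when inhibition would appear, and the baseline is almost zero. Stripping out calcium might also silence phospholipase A2, which feeds the inhibitory 20-HETE pathway, though that is reasoning rather than established fact.

So I will hold calcium high. With 1.8 mM CaCl2 in the bath, a high-potassium pipette at 0 mV and a baseline recorded, I will add 1 µM ionomycin. Once activity settles, angiotensin II goes in on top. Openings will still be sparse, so each period must run until its segments give similar NPo, the time-averaged number of open channels. Inhibition is 1 − NPo(both drugs)/NPo(ionomycin alone).

I need imaging to exclude any extra calcium rise, vehicle additions to measure rundown, and angiotensin-only cells alongside. Unitary amplitude will flag voltage changes. Losartan at 1 µM should largely prevent the effect, judged against its own plateau with ionomycin. Whatever percentage I obtain will apply only to calcium-loaded cells.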